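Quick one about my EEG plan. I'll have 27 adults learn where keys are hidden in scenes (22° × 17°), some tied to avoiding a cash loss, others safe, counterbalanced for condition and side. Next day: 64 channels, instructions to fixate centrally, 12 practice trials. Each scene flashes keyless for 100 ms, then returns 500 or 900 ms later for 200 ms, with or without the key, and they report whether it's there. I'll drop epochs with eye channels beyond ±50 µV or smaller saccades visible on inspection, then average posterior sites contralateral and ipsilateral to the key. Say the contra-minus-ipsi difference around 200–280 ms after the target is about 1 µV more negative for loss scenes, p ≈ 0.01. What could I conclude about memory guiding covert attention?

If this result misled me despite clean-looking data, where would I look? I'd start with gaze. People learned these scenes by looking at the keys, and the preview gives them time to drift towards the remembered spot. At roughly 16 µV per degree, ±50 µV catches movements of about 3°, and inspection perhaps 1°. Smaller shifts survive and could be commoner for loss scenes.

Could they make 1 µV? Only a small percentage of the horizontal eye signal reaches posterior electrodes, so I'd need a condition difference of tens of microvolts at the eyes. That means a degree or more on average, which inspection should reveal. A few tenths of a degree would contribute roughly 0.1–0.2 µV.

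What about a saccade completed before the epoch begins? Baseline correction would hide the steady offset, so I'd screen from preview onset. Still, looking at the key brings it towards the fovea, which should generally shrink the lateralised response. That is a poor explanation for a larger negativity in loss scenes. Counterbalancing likewise makes lopsided scene content an unlikely cause.

Then I ask which stage I'm measuring. The timing and topography fit the N2pc, an index of target selection. It could grow because attention was already in place, or because selection became stronger or more consistently timed once the key appeared. Both scene types are remembered, so the contrast isolates what loss history adds.

I'd conclude that a learned association with avoiding loss enhances covert selection of keys at remembered locations, seen as a larger N2pc. I'd support that by showing that averaged horizontal EOG, aligned to key side across the whole trial, stays within about 3 µV and is similar between conditions. Claiming that attention moved before the target would need evidence from the preview interval, such as lateralised alpha.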